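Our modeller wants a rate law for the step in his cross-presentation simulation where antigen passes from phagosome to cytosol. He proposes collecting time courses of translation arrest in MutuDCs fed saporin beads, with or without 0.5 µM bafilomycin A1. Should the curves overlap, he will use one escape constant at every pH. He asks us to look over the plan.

A constant fitted in haste would assign an escape rate to neutral phagosomes that he may never have observed. At that dose, MutuDCs retain a faint acidification signal and saporin still gets out, while ammonium chloride removes detectable escape. This could reflect a mild acid trigger or another action of the base.

Since labs obtain differing results, he should collect curves with both drugs and measure phagosome pH with a calibrated probe that separates neutral from 6.5. Unless escape is unchanged at confirmed neutrality, he should restrict the constant to the acidic range actually tested.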